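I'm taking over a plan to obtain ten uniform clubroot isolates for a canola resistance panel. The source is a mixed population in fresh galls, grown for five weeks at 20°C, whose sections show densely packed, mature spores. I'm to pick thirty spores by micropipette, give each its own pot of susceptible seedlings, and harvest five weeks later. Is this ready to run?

Immature inoculum would be anyone's first worry, but the sections settle that.

What bothers me is that the plan secures uniformity by staking every attempt on one individual. Lone founders often fail. That price is worth paying if every larger sample is a mixture, but a batch produced within one natural container may be mostly siblings, however numerous they are.

Here I'd be paying heavily. Single spores typically take in under 15% of attempts, so thirty pots should give four isolates or fewer. Meanwhile I'd be grinding up the containers, the infected root cells, each of which is probably dominated by one genotype. I couldn't have deduced how well they work, but the spores of one intact, washed cell infect about 80% of pots or more and usually produce a nearly pure isolate. That evidence comes from one laboratory, though with galls like mine.

So I'll change the plan before running it. I'll release cells with cellulase and pectolyase, pick twenty unbroken single ones, and rinse each free of outside spores. After about 12 minutes of gentle vortexing with beads in 100 µL of water, each goes onto three seedlings. I'll sequence the resulting isolates and reserved parental spores to at least 40×, using the same filters. Those with about 1% or fewer mixed SNPs join the panel, labelled nearly pure rather than clonal.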